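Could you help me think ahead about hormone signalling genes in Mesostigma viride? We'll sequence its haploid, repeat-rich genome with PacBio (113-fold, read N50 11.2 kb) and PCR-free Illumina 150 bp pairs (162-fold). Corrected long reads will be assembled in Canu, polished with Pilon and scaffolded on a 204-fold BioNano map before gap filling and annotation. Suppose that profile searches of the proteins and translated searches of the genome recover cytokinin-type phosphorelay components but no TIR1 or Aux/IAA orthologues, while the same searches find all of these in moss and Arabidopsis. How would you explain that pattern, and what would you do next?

Consider what a TIR1 gene would go through on its way to your search. During harvesting, the alga might change its transcription within minutes, but the gene stays in the chromosome whether expressed or silent. It is then released, broken into long fragments and read roughly a hundred times by PacBio, and independently by Illumina without PCR bias.

Could it get lost during assembly? Repeats longer than the reads will break or collapse some contigs, but a gene of several kilobases should be spanned by many reads, with no second haplotype to confuse Canu. An indel left after Pilon might spoil its gene model, yet its exons would still show up in translated searches. Losing one locus is possible. Losing every member of two families would take extensive gaps in gene space or very bad luck, both unlikely at this coverage.

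The gene might also arrive intact but be too diverged to recognise, since moss and Arabidopsis are easier targets than Mesostigma. However, profiles should still detect its F-box and leucine-rich repeats, or the PB1 domain of an Aux/IAA. Divergence is more likely to give ambiguous relatives than no trace.

I would read the pattern as real absence of canonical TIR1–Aux/IAA auxin perception. Given how early Mesostigma branches among streptophytes, the simplest explanation is that phosphorelay machinery is ancient, while this auxin co-receptor arose later on the line to land plants. The alga could still make or respond to auxin, and its phosphorelay may carry signals other than cytokinin. Next, I would document completeness with conserved genes and Illumina k-mers, search the unassembled reads, and place the nearest F-box and PB1 hits in trees with other streptophyte algae. Then check the histidine kinases for CHASE domains and test any candidates for cytokinin binding.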